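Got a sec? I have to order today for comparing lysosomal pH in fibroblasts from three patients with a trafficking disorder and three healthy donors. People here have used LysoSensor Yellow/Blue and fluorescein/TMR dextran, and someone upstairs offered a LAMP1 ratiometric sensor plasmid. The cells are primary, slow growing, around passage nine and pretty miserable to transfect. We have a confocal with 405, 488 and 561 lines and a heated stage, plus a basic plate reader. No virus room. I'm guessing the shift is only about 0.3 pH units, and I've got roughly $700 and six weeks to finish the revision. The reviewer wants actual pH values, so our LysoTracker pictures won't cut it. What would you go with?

I'd order the fluorescein/TMR dextran. It's ratiometric, suits your 488 and 561 lines and needs no transfection. LysoSensor Yellow/Blue is best with UV excitation and can alkalinise lysosomes, while the plasmid could eat your six weeks. Get 70 kDa dextran carrying both dyes, plus nigericin and monensin, which should roughly fit your budget.

Load at 0.5 mg/mL overnight, chase for at least 4 h, and image live at 37 °C with low laser power. Calibrate each line in high-potassium buffers from pH 4.0 to 6.5 in half-unit steps, with 10 µM of each ionophore and 5 to 10 minutes to equilibrate. Keep settings fixed, subtract background, and use 100 nM bafilomycin for an hour as a positive control.

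Aim for 20 to 30 cells per line on three days, pairing patients with controls and treating donors as your n. Since this is a trafficking disorder, check that the dextran reaches lysosomes, using far-red LysoTracker or, more specifically, fixable dextran with LAMP1 staining. Lengthen the chase if delivery lags.

Fluorescein flattens out below about pH 5, so run a calibration in week one while expanding the cells. If it can't resolve 0.3 units, switch to Oregon Green 488 dextran mixed with TMR dextran.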